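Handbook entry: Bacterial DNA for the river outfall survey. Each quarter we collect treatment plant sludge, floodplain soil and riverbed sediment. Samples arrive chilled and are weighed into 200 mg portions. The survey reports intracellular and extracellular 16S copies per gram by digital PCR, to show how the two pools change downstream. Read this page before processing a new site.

The usual approach is to bead-beat all the solids to capture attached bacteria, but those solids can lose you more DNA than they deliver. They tend to help with sludge and soil, whereas sediment recovery can collapse. Laboratories disagree on how widely this applies, so test each matrix.

1. Add about 10^7 copies each of distinguishable gram-positive cells, gram-negative cells and free DNA to replicates, then wait 15 minutes. Only whole cells test lysis losses.
2. Wash gently with 800, 400 and 400 µL of 0.12 M sodium phosphate (pH 8), including 50 mg of acid-washed polyvinylpolypyrrolidone initially. Spin each wash cold at 500×g for 10 minutes, which leaves bacteria suspended.
3. Spin the pooled washes cold at 10,000×g for 30 minutes to part cells from extracellular DNA.
4. Bead-beat pellet only, solids only and both together, using matching buffers to isolate the solids' effect.
5. Calculate each spike's percent recovery in both DNA fractions as 100 × copies/µL × eluate volume ÷ copies added. This also reveals crossover.
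6. Keep solids out wherever the pellet alone outperforms the mixture. Confirm with native 16S yields and profiles, because fresh spikes probably wash off more easily.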